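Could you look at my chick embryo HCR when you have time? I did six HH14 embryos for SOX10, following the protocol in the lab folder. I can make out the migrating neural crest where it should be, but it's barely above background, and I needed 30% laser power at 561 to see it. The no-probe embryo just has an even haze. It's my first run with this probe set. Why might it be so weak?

My best guess is too little probe bound per transcript. The correct pattern shows that the probes and amplifier match, and SOX10 should be strong in HH14 crest. An even haze without probe is usually ordinary autofluorescence. I don't have your images or the lab protocol, so compare these suspects with what you did.

1. The probe set may be small or too dilute. Check the stock calculation, especially for an oligo pool, where the concentration per oligo is what matters. Try 16 to 20 nM instead of the usual 4 nM, and expand to 20 or more pairs if you have only about ten.
2. Amplification may have been weak. Use 60 nM of each hairpin, heated separately to 95 °C for 90 seconds and cooled for 30 minutes in the dark. Amplify overnight at room temperature, since short incubations leave whole mounts dim.
3. The tissue may be poorly permeabilized. Fix for about an hour at room temperature in fresh 4% PFA, store in methanol overnight, and try 10 µg/mL proteinase K for two to three minutes before postfixing. Remove overlying membranes too.
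4. The washes may have been too stringent. Check that hybridization and probe washes really were at 37 °C, and keep later washes and mounting in salt-containing buffer.

Before restaining, confirm that 561 suits your dye and image a colleague's good sample at your settings. Laser percentages vary between microscopes, so the poor contrast matters more than the 30%.

For the next run, compare your current and higher probe concentrations on two or three embryos each, adding a proven probe set on another amplifier. If that control is bright and SOX10 isn't, the problem is the SOX10 probes or their hairpins, and a fresh hairpin aliquot will help separate those. If both are dim, look at fixation, RNase and buffers. Should SOX10 remain marginal, move it to 647, where the haze is lower, before ordering a redesigned set.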